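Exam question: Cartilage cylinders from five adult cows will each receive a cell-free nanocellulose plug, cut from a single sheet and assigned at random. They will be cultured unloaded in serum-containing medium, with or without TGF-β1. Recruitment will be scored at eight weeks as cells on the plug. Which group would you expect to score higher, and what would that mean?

Model answer: Variation between plugs is the obvious worry, but random assignment from one sheet prevents systematic bias.

More important, the treatment may alter a second process that adds to the score. If that process is a kind of failure, the worse group can come first. Likewise, a memory test that rewards calling a lookalike picture "new" also rewards forgetting the original.

The controls may well score higher. Their articular surface tends to erode over weeks, apparently liberating chondrocytes, whereas TGF-β1 can preserve it. Protection would then be misread as poor recruitment.

Because laboratories disagree, this prediction needs checking. Every vertical section should be scored blind for both plug cells and erosion (0 for smooth to 3 for total surface loss), against freshly fixed tissue. More cells with more erosion suggests release. Fewer cells with a smoother surface suggests protection, and leaves open whether the factor also attracts them.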